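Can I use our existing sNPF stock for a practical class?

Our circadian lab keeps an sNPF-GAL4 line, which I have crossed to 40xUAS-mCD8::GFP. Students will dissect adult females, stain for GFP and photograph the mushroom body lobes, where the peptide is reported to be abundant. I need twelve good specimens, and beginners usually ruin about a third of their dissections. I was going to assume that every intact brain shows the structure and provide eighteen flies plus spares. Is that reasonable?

A GFP image shows where the driver is active, which may be only part of where the peptide is made. That matters when your target lies in a region the driver misses. For sNPF-GAL4, the trouble comes with the s-LNv and LNd clock neurons. Although they include sNPF-containing cells, you would expect practically no labeled ones in females and only occasional ones in males, even with your reporter and staining.

Your students are photographing the mushroom bodies, which this driver labels reliably. The driver and the peptide map agree there, so your assumption is sound and dissection losses set the number.

Divide the specimens needed by the fraction that survives: 12/(2/3) = 18 flies. That gives twelve on average, so bringing about two dozen provides a sensible cushion. Select progeny carrying both transgenes, stain as usual, and have the students focus through the front of the brain to find the vertical and medial lobes. You can run the class with the cross you have.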